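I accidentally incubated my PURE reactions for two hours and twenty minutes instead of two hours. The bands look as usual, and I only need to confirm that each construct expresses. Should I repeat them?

No, there's no need to repeat them. PURE reactions are usually leveling off by two hours and contain very little protease, so another twenty minutes won't change whether a construct expresses. Bands at the expected sizes that are absent from a no-template control answer your question. Note the actual time and carry on.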